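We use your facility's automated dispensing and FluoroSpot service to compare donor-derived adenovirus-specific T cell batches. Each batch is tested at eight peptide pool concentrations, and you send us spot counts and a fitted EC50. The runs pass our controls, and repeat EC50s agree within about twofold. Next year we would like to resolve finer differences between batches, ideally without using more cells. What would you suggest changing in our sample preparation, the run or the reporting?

We'd start by moving most of your eight concentrations closer to the EC50, since wells on the plateaus say little about the midpoint. Keep one saturating dose and space five about threefold apart around your usual value, retaining the negative controls. Put the other two roughly 100- and 1,000-fold below the EC50, because a minority of sensitive clones can add a low-dose tail while barely moving the midpoint.

Next, send batches you want compared for the same run, which removes day-to-day variation from the comparison. Ask for randomized well positions, and reserve one peptide lot in single-use aliquots for the year. A bank of reference cells from a surplus batch would link separate runs.

At your end, standardize the interval since restimulation, freezing, resting and viable counting. If the top wells are crowded, split the same cells across more replicates, aiming for roughly 150 to 300 spots at plateau. Otherwise, splitting gains little, because counting precision depends on total spots.

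For reporting, ask us for log EC50s with confidence intervals and batch-to-reference ratios, using a shared slope where the curves support it. Also ask for the lowest dose giving twice background and at least five excess spots, extending the series if the bottom dose qualifies. Your batches may have no tail, so trust one only if it repeats with comparable backgrounds and survives scaling each curve to its maximum. Remember that pool EC50s also reflect each donor's HLA type and epitope preferences.

Twofold agreement is already respectable, so pilot this on split aliquots before counting on better. Your existing repeats can show where to invest: mostly between-run variation favours shared runs and the reference, while mostly within-run variation favours revised doses and replication.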